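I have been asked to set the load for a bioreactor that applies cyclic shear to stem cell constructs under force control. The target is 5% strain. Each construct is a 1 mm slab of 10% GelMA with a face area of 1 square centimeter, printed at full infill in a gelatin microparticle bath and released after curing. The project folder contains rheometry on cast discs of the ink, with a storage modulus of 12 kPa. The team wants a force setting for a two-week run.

For a mostly elastic gel, force is approximately G′ times strain times area. The cast value gives 60 mN, but I need the modulus of the print. Bath particles probably get incorporated and melt away, leaving pores even when the toolpath is completely filled. A modest dilution and porosity correction would lower my setting to about 20 mN, which could still badly overload the slabs.

First, I will divide the cast modulus by 15–20. That gives 0.6–0.8 kPa and a provisional force of 3–4 mN. I will label this an order-of-magnitude figure, since the slabs could be softer still and the factor rests on one formulation and bath.

Next, I will measure released prints beside castings of the same ink, using 8 mm punches between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. I will also test the prints at the bioreactor's strain and frequency. I want three independent print batches with their extrusion pressures recorded, because the scatter among castings will understate how much the delivered strain varies.

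Then I will soak spare samples for a day at 37 °C in our culture medium and divide wet mass by freeze-dried mass. Phosphate-buffered saline could exaggerate the swelling. About twice the cast ratio would fit severe softening, but I will not square that number to estimate the loss, since fourfold would be far too little.

Finally, I will recalculate the force from the measured printed modulus. Cells may hardly alter the starting value, yet vigorous growth can soften constructs within a week, so I will test spares during the run and adjust the load. A new supplier, lot or bath will mean checking again. This calculation sets bulk strain, and the mechanics around an individual cell may differ.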